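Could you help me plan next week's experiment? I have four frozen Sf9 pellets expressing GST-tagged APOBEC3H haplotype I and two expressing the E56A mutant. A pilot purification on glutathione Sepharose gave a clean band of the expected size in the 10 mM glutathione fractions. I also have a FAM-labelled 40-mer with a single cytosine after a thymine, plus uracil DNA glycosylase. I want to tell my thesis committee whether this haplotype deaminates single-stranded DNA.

Stop the purification before the glutathione step and run the reaction on the freshly washed beads. This fusion can be clearly active on resin and undetectable after elution, so even your clean fractions could give a false negative. Bound enzyme also fades at 4°C, so capture and assay in one session. These conditions are starting points.

1. Capture haplotype I and E56A in parallel.
2. Wash in cold PBS with 250 mM NaCl and 1% Triton X-100, then in the same buffer without detergent.
3. Make a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.
4. Immediately dispense 18 µL portions with a wide-bore tip, remixing each time.
5. Add 2 µL of your 40-mer at 1 µM, giving 100 nM. Keep the beads suspended for two hours at 37°C.
6. Pellet the beads, treat the supernatant with glycosylase and then alkali, and run a denaturing gel.
7. Subtract background and calculate the fraction deaminated as product/(product + remaining substrate).

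E56A beads and a reaction without glycosylase should both give no product. Also incubate a uracil-containing oligo with beads to confirm that you can recover and cleave the DNA. If the signal is faint, use more or fresher beads, and try RNase A in a parallel tube, since RNA can inhibit APOBEC3H.

The loss on elution is an unquantified observation for this one construct. Its cause is unknown, so don't count on speed or RNase to save an eluate. You can check it by assaying beads and eluate from one batch at matched protein amounts. If only the beads work, tell your committee that the enzyme is active and appears to lose activity during elution. Save any kinetic constants for a soluble preparation, such as Strep-tagged protein from human cells.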